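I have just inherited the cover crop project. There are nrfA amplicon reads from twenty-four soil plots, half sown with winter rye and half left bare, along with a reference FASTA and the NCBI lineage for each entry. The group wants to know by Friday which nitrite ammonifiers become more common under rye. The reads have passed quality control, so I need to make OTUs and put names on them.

Those lineages won't work well as they stand. Because nrfA clades cut across phyla, the classifier's votes would scatter, leaving many OTUs as just Bacteria. I'll place each reference copy in its clade on a protein tree, then prefix every rank (`CladeX_Bacteria;CladeX_Phylum;` through genus) so that votes can gather by clade. I'll report the clade plus the deepest supported taxon, checking errors on held-out references because better accuracy is unproven. For the OTUs themselves, I'll use OptiClust at 97%, since greedy merging could coarsen the names and hide a rye effect.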